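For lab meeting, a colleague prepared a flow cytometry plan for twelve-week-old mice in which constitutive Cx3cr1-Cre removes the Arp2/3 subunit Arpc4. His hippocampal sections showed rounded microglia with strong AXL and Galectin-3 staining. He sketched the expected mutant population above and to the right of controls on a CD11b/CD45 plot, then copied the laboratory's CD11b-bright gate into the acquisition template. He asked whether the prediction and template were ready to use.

Activation markers can rise in microglia while identity markers fall, and the change need not affect all cells equally. After developmental Arp2/3 loss, adult microglia can stay CD45-low while dividing into a CD11b-high population and a markedly CD11b-low one. His sections therefore do not justify the predicted CD45 rise. More seriously, his template could discard the most altered cells. He should revise the plan as follows.

1. Redraw the mutants within the CD45-low band, with one cloud near controls and another well below it in CD11b. Add a CD45 increase only if independent evidence supports one.
2. Remove the CD11b-bright requirement, which is the most important change. Select live, single CD45-positive cells and exclude CD3, CD19, Ly6C and Ly6G. View the full CD11b axis before placing any boundary, locating background with a fluorescence-minus-one control. Do not require P2RY12 or TMEM119, since these can decline too.
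3. If two populations appear in the CD45-low band, gate each. For every mouse, report low/(low + high) and the CD11b and CD45 intensities in both gates. One overall median would hide the division.
4. If sequencing follows, collect the populations separately for bulk libraries. For single-cell work, collect all CD45-positive cells and assign identities afterward.
5. Co-stain sections to check CD11b loss without dissociation. Validate IBA1 against nuclear PU.1 in both genotypes, then score CD11b among IBA1-positive cells. If IBA1 is unreliable, use parenchymal PU.1-positive cells. Most mutant microglia may lack detectable CD11b in sections, but the flow fraction can differ because the assays differ in sensitivity.
6. Include Cre-only controls in both assays.

The split is known from just one constitutive model, so he must measure his own proportions and check for a small CD45 shift within the low band. Any claim about the origin of the CD11b-low cells would require fate mapping.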